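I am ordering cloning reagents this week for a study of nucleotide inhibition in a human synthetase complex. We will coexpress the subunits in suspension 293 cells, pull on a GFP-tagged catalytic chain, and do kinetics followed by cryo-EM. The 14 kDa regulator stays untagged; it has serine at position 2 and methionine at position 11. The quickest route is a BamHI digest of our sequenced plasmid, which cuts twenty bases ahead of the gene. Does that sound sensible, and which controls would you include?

Spend the extra day on PCR and leave those twenty bases behind. Inherited sequence is often harmless, and evidence on when it causes trouble is sparse, but it may send initiation to methionine 11. You could then purify a handsome complex containing mainly clipped regulator, and mistake the outcome for absent inhibition and a floppy terminus.

Order a forward primer consisting of a clamp, your cloning site, a Kozak element and the opening codons, with nothing else. Keep serine 2 even if design software suggests alanine, because that swap can compromise regulation. Leave the end untagged. Order another primer to start a control at methionine 11, and read both clones from the promoter past the downstream junction.

The control will be about 1.1 kDa lighter, so run the purified complexes together on a high-resolution Tricine gel. Your regulator should appear as a single, slower band. If it splits or comigrates, get N-terminal sequencing or a mass measurement.

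Before freezing grids, compare specific activities and nucleotide inhibition curves for both complexes and the catalytic chain alone. Three matching profiles mean you should recheck the construct.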